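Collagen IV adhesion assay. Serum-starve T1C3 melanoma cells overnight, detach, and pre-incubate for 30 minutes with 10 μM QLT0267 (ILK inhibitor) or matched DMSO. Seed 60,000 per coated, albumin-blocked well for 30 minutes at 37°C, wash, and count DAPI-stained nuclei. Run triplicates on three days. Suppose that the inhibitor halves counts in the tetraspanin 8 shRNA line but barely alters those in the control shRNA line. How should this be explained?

Your readout counts cells that survive a wash, so I would first consider whether the inhibitor is killing them. It would have to disable half of the knockdown cells within about an hour while sparing the controls. Starvation and detachment could sensitize them, but death from blocking this survival pathway generally takes many hours, and the unaffected control line argues against acute chemical toxicity. That explanation is unlikely, and a dye-exclusion count on the leftover suspension would cover it.

I would also look at the two DMSO baselines. If the control wells were saturated with firmly attached cells, a real weakening might go unseen. That would require near-maximal attachment in the controls, which is not especially likely after only 30 minutes and would be evident in your counts. The more natural expectation is that the knockdown line attaches better in DMSO and that the inhibitor brings it back towards the control level.

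Finally, QLT0267 is not perfectly selective, and ILK's catalytic activity is disputed. This limits how precisely you can name the mechanism, but it does not undo the difference between the lines. ILK siRNA would be the appropriate independent confirmation.

I would read the result as showing that loss of tetraspanin 8 makes collagen IV adhesion depend on an inhibitor-sensitive pathway, most likely ILK signalling with β1 integrins. In the simplest model, tetraspanin 8 normally restrains that pathway, so control cells have little of this activity to inhibit. Knockdown releases it, and it then supports about half of the attachment. Show the absolute counts for all four conditions, since higher adhesion in the DMSO-treated knockdown is what would distinguish release of a brake from a simple switch in dependence.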